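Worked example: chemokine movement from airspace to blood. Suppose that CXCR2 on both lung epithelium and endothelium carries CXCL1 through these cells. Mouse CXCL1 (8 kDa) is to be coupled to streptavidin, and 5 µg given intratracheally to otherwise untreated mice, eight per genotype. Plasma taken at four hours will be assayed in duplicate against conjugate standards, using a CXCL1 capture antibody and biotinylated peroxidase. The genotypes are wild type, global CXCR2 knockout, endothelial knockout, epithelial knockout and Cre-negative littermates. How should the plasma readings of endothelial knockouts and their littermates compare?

The assay captures CXCL1 and detects streptavidin through its binding to biotinylated peroxidase, so it measures the instilled conjugate and ignores the mouse's own chemokine. Streptavidin also brings the molecule to at least 60 kDa or so, about the size of albumin, which crosses intact alveolar epithelium only slowly. To reach blood by the proposed route, the conjugate must pass through epithelium and then endothelium. These steps are in series, so removing the receptor from either should reduce delivery.

CXCL1 recruits neutrophils, so could inflammation let the conjugate leak between cells instead? To erase the difference, leakage would have to swamp transport or be greater in the knockouts. Four hours of a single chemokine in otherwise healthy lungs should cause only modest leakage, since neutrophils can cross without grossly opening the barrier. Both groups receive the same dose, and removing endothelial CXCR2 should, if anything, lessen the inflammatory response. Some passive background is expected, and the global knockouts show roughly how much arrives without any CXCR2.

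Endothelial knockouts should therefore have lower plasma readings than their Cre-negative littermates, which should resemble wild types. Their readings should fall towards those of the global knockouts, although probably not to zero, because deletion may be incomplete and some conjugate will arrive through lymph or between cells. Epithelial knockouts should show a reduction as well.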